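Whatever is most plentiful in a solution needs only a slight chemical effect to change an experiment. Take the enzymes that build iron-sulfur clusters. To watch them by mass spectrometry, people run the reaction in ammonium acetate, which evaporates conveniently. The spectra look excellent, but assembly is slowed, possibly because acetate competes for iron or an enzyme site.

Or take antibodies against plant cell walls. The salty wash that suits one family can leave another labelling faintly, probably by loosening its grip on wall sugars, and the target then looks scarce. In both cases, the medium's doing gets credited to the specimen.

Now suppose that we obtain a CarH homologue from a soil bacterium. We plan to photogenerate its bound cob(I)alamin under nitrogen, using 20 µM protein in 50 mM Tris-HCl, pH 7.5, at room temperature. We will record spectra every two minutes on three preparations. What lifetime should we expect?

Here too, something abundant is present in every run, so its influence would repeat perfectly. Tris stands where the acetate and salt stood, and the lifetime is what we might misattribute. Those examples cannot give us the direction. That comes from a fact about the characterised CarH domain: its Co(I) becomes Co(II) within about an hour in this buffer, and more slowly in phosphate. Nobody yet knows why.

For our homologue, then, suspect an underestimate, but predict no number. Exchange half of each preparation thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and match the Tris half for ionic strength, pH, temperature, degassing and light. Compare decay at 388 nm. If the rates differ, add Tris back to the phosphate sample: a rate that climbs with the dose would implicate it.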